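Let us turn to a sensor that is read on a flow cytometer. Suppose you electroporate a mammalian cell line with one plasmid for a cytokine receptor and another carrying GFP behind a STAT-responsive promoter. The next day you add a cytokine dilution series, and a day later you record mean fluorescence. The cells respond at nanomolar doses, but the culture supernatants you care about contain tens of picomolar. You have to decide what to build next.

Most people would tune the plasmid doses and then add an amplifying cascade, but both moves trust a curve that may understate sensitivity over a hundredfold. Transient delivery scatters copy numbers at any dose, which probably distorts the response. Instead, integrate the receptor on a selectable transposon, select for about ten days, and determine the pool's EC50 with the same reporter. You do not need clones yet. Run electroporated cells in parallel, because we know little about how the effect varies among receptors. Build the cascade only if stable cells remain too insensitive.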